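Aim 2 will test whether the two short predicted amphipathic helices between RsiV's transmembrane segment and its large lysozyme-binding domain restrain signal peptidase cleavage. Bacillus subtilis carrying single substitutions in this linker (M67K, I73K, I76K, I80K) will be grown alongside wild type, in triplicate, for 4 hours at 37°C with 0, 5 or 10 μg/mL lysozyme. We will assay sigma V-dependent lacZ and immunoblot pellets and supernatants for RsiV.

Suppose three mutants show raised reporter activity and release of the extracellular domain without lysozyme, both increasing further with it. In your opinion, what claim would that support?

The result would support the claim that the hydrophobic residues of these predicted helices help protect RsiV from cleavage when lysozyme is absent. Release of the extracellular domain indicates increased cutting at the signal peptidase step, and the reporter shows that this leads to sigma V activation. The further increase with lysozyme means that each of the three substitutions weakens the restraint without abolishing regulation.

Could the lysines instead be misfolding the whole protein? That would require three separate single changes in a short linker each to unfold a large domain that lies outside it. Globally misfolded RsiV should also lose its response to lysozyme, since recognition depends on that domain being folded. Here both release and reporter activity still rise with lysozyme, and the released domain survives well enough to be detected in the supernatant. General misfolding is therefore a poor explanation, whereas local disruption is just what placing a charge on a helix's hydrophobic face should cause.

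The fourth mutant does not undermine this reading, because positions along a helix need not contribute equally to its anchoring. The aim is sound as designed, and should report reporter activity and the fraction of RsiV released relative to wild type at each lysozyme concentration. The applicants can conclude that the linker restrains cleavage, with shielding of the cleavage site until lysozyme binds as their working model.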